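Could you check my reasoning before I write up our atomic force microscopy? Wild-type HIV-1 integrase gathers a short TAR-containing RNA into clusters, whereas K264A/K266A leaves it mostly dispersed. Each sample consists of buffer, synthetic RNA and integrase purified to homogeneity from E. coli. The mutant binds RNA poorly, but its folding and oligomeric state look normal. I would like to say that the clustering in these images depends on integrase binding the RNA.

The standard argument pairs lost RNA binding with evidence that the protein is otherwise sound, and its weakness is that the mutated surface may serve another partner. That matters in cells and virions, because the host protein INI1/SMARCB1 needs the same C-terminal residues as TAR. A phenotype there could follow from losing either interaction.

Your samples, however, contain only bacterially expressed integrase, synthetic RNA and buffer. There is no INI1 for either protein to bind, so its loss cannot explain the images. Your reading is sound, and you do not need an INI1 assay.

Finish the analysis as planned. Compare the proteins at matched concentrations, with the same salt and deposition time. Include RNA-only and protein-only samples so that you can recognise aggregates. Measure cluster sizes blind across independent preparations, and present them beside the binding, folding and oligomerisation data.

You can then conclude that RNA binding supports clustering in this reconstituted system. Keep the claim to that system, since extending it to core maturation would bring host partners back into question.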